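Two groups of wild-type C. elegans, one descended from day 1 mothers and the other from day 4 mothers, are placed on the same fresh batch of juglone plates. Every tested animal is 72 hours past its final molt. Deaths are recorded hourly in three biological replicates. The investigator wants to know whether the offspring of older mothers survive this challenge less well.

Write typical survival as T = f(a) + g, where a is the tested animal's adult age and g is the maternal effect. The group difference is then f(a₂) − f(a₁) + Δg.

When tested ages differ, f matters, because juglone resistance can rise until about day 3 before falling, making day 1 a misleading baseline. That shape varies among laboratories, so such comparisons need a pilot across ages and stressors.

Here both ages are 72 hours, so f cancels and leaves Δg. Compare the survival curves as usual, with a log-rank test stratified by replicate.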